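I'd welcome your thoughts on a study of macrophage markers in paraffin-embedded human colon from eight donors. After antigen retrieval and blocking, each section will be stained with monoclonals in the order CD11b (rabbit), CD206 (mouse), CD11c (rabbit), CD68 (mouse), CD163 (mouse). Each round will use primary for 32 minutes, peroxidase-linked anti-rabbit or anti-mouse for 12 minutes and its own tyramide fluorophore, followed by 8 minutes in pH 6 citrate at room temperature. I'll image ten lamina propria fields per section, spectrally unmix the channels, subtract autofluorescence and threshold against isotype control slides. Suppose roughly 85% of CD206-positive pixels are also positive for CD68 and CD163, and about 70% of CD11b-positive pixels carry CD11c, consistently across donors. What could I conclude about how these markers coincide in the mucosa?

The step that decides this is the citrate treatment between rounds. Tyramide multiplexing allows you to reuse a host species because heat removes the antibodies while leaving the covalently deposited fluorophore. Eight minutes at pH 6 and room temperature will leave most antibody bound, and it will not reliably inactivate the peroxidase.

Your anti-rabbit secondary in the CD11c round can therefore detect the retained CD11b antibody. Likewise, anti-mouse will detect retained CD206 antibody in the CD68 round, and both earlier mouse antibodies in the CD163 round. This would make CD11b-positive pixels appear CD11c-positive, and CD206-positive pixels appear positive for CD68 and CD163, which are exactly the overlaps you describe. Surviving peroxidase could also carry signal between species.

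Real coexpression is plausible in colonic macrophages, but these data cannot separate it from carryover. Unmixing will not help because the wrong fluorophore is physically deposited there, and isotype slides lack the specifically bound primary that causes the problem. The artefact would also be consistent across donors.

Strip at roughly 90–100°C, then validate each step by running the next secondary and tyramide without their primary. That channel should be blank. Compare each marker with a single stain on an adjacent section as well.

As planned, only the first-round CD11b pattern is secure. You could not conclude how the markers coincide from the 85% and 70% figures, and would need to restain with effective stripping.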